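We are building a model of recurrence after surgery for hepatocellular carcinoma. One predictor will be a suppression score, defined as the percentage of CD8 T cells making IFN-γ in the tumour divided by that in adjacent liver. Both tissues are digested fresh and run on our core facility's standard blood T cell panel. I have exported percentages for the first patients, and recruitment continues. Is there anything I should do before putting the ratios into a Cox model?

Find out whether that panel discards CD14-positive events. In liver, some true CD8 T cells carry CD14, apparently obtained from myeloid cells, and are among the best cytokine producers. Think of about a tenth, nearing half in certain patients, with the tumour fraction potentially around three times that of adjacent tissue. A dump therefore biases your numerator and denominator differently, and the errors need not cancel.

If CD14 was recorded separately, regate. If it was pooled with other markers, you cannot reliably recover those cells, so keep those patients apart in the analysis. For new specimens, do the following.

1. Put CD14 alone on a detector with low spillover spread. Use Fc block and preferably an Fc-silenced recombinant antibody.
2. Dump CD19, adding CD66b if you like. Avoid HLA-DR, CD36, TLR2 and TLR4, which would remove the same T cells.
3. Select lymphocytes by scatter, followed by strict singlets and live, CD45-positive, dump-negative, CD3-positive, CD8-positive cells. Keep CD56-positive cells, and exclude CD4 if you have room.
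4. Now divide by CD14, using a fluorescence-minus-one or isotype control.
5. Check for monocyte doublets by comparing size, CD45 and T-cell receptor staining between subsets, ideally with imaging. Matched blood should be nearly negative.
6. Measure the CD14-positive fraction, f, before culture, which can increase it. Call the IFN-γ-positive proportions p for CD14-positive cells and q for the rest. Each tissue's response is fp + (1 − f)q. Dumping loses fraction f of the cells and understates that response by f(p − q).

Build your score from the totals. Report both subsets and unstimulated values too, as background subtraction conceals constitutive production.

Findings on this population's abundance are mixed across labs. Check f in your own cohort, logging age, dissociation method and freezing, and compare scores with and without the subset.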